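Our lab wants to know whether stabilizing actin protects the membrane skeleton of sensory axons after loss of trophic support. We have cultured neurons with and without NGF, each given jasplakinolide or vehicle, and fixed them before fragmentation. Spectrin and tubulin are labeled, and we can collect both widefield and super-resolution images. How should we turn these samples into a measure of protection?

You need two measures, one for how much axon carries spectrin and one for how regularly it is arranged. Early NGF withdrawal reduces order but spares coverage. Jasplakinolide at 10 µM keeps most regions ordered yet can leave others bare. A single periodicity score either overlooks those gaps or mistakes them for disorder.

1. Select isolated distal axons while viewing only tubulin. Validate the zone in healthy controls, since limited data suggest weaker periodicity near the cell bodies.
2. Register and binarize the widefield channels, setting one spectrin threshold from background. Thin tubulin to unbroken centerlines and calculate the fraction of their length that is spectrin-positive.
3. Autocorrelate STORM profiles in 1,900 nm segments with 10 nm bins. From each axon's mean curve, take the 190 nm peak minus the 95 nm trough. Test whether counting empty segments alters your conclusion.

Weak periodicity with normal coverage means disassembly in place, while normal periodicity with reduced coverage means preservation with patchy loss. That loss is known from only one system and dose, so let your drug-only group establish its extent.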